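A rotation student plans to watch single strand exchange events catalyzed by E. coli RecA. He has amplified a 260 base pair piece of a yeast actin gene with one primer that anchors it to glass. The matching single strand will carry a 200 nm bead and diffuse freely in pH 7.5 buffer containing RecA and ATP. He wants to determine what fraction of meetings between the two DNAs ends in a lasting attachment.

Every pause longer than 200 ms is an attempt. Of N attempts, S survive washing, giving an efficiency E = S/N. Survivors arise through RecA, with probability r, or through background capture, with probability b. Thus E ≈ r + b, and the measurement is informative only when r clearly exceeds b.

On a short, blunt, immobilized duplex at pH 7.5, r is close to zero. His amplicon would make good enzyme look dead.

To raise r, give the filament unpaired, complementary DNA, which probably eases invasion. Anneal the 5′-anchored 260-nucleotide strand to a central 190-nucleotide partner, exposing 35 nucleotides at each end. Use an invader complementary to all 260. To keep b small, gel-purify the hybrid away from bare anchor strands.

E should then be around 10–20%, while b, measured without RecA, should be near 1%. These expectations have not been widely tested, so he should check both in a pilot. Only survivors moving like a full-duplex standard count as products. If blunt ends are essential, he should use pH 6.5 and triple N.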